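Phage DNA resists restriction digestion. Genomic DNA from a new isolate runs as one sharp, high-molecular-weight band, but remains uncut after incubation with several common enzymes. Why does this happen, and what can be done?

The likeliest explanation is that the phage has modified bases, which protect it against host restriction enzymes. These range from simple methylation to bulkier changes, such as the glucosylated hydroxymethylcytosine of T4. Alternatively, the genome may lack the recognition sites, or the preparation may contain inhibitors such as EDTA, salt or phenol.

Rule out inhibition first by digesting lambda DNA alone and mixed with the phage DNA. If lambda fails alone, replace the enzyme or buffer. If it fails only in the mixture, ethanol precipitate the phage DNA, wash with 70% ethanol and redissolve in 10 mM Tris. If lambda cuts while the phage band remains, the resistance is intrinsic.

In that case, try enzymes with four-base sites, such as MseI, TaqI and HaeIII, using 10 units on 0.5 µg for two hours at the recommended temperature. Their sites should be plentiful, so resistance points strongly to modification. MseI and TaqI often tolerate modified cytosines. Comparing MboI with DpnI tests for Dam-type methylation.

Sequencing reveals missing sites and candidate modification genes, while nucleoside analysis by LC-MS identifies the modification itself. For cloning, PCR or whole-genome amplification gives unmodified, digestible copies, although some modifications hinder polymerases and library preparation too. If the aim is simply to distinguish isolates, any enzyme giving a clear pattern will do, with RAPD-PCR as a fallback.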